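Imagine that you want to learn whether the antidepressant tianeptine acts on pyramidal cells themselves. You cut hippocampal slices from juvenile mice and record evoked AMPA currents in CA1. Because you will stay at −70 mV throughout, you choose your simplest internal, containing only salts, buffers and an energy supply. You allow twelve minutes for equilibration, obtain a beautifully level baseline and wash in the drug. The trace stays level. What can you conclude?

An experienced physiologist would notice those twelve unrecorded minutes with no spermine in the pipette. Polyamines hold back calcium-permeable AMPA receptors, even at −70 mV. Wash them out and the current can double or more before levelling off. Tianeptine and δ agonists appear to work by releasing that brake, independently of disinhibition, so you may have left your drug nothing to do.

The essential change is to add 100 µM spermine. The rest of your internal is, in millimolar, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP and 7 disodium phosphocreatine, at pH 7.4 and slightly below bath osmolarity.

Block GABA-A and NMDA receptors, hold at −70 mV, and stimulate every 6–10 seconds to evoke about 20% of the maximal response. Start recording as you break in. Divide the average at 10–15 minutes by the average over the first 30 seconds. You want roughly one, and much more suggests washout.

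Now apply 50 µM tianeptine to a pathway that has not undergone LTP, since that can also occlude the effect. Measure after 10–20 minutes, and interleave cells with and without spermine.

If the current grows, check why. NASPM at 200 µM should reverse the increase, and 0.5 mM GDP-βS in the pipette should prevent it if postsynaptic G proteins are needed. Spontaneous events should become larger without becoming more frequent. Identify the receptor with antagonists or knockouts, expecting partial loss if µ and δ both contribute.

Be careful about extending this to selective µ agonists. Some produce only disinhibition with native polyamines present, so also test yours in field recordings with and without GABA-A blockade. Finally, the mechanism is inferred, the evidence is mostly from young mice, and laboratories disagree. Measure washout on your own rig.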